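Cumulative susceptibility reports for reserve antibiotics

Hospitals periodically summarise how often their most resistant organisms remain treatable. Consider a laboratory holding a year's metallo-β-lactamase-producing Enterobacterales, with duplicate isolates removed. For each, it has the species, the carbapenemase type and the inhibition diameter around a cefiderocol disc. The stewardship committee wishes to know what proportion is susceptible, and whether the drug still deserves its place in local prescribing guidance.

Obtain a microdilution MIC for every isolate whose zone is resistant or uncertain, including those below the area of technical uncertainty (ATU). In this group, discs can make a largely susceptible collection appear largely resistant, probably through borderline MICs, disc differences and the effect of agar on iron-dependent uptake. Resolving the ATU alone leaves all the errors beneath it uncorrected.

Inoculate iron-depleted, cation-adjusted Mueller-Hinton broth at 5 × 10⁵ CFU/mL. After 18 ± 2 hours in air at 35 ± 1°C, record the lowest concentration leaving faint haze or a button smaller than 1 mm. Values up to 2 mg/L are susceptible, unless the current breakpoint table differs. Then calculate:

Percentage susceptible = 100 × (clearly disc-susceptible isolates + remaining isolates susceptible by MIC) ÷ all isolates tested.

State the methods beside the figure. A rate from discs alone is a provisional lower estimate and cannot justify withdrawing the drug. The extent of the error rests on limited evidence, so each laboratory should compare the two methods separately above, within and below the ATU.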